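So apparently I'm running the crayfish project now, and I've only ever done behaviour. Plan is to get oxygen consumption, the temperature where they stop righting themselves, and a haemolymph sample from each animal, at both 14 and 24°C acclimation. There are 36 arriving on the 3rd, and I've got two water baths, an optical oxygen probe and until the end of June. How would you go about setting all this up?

I'd split them into 18 per temperature, balanced for sex and size, and take all three measurements from each animal, with oxygen first, haemolymph next and the heat test last because it could affect the others. Allow about eight weeks: one to settle, three or four to acclimate, two to measure and one spare. If each animal must experience both temperatures, run half in each order and allow at least fourteen weeks, giving any spare time to those moving down to 14°C. In fish, the effects of warm acclimation and heat testing can outlast a month in the cold, and balancing the orders doesn't cancel that. Crayfish may differ, so compare the orders at each temperature, and use first-round data for the temperature effect if they disagree.

Before the 3rd, set up individual shelters, secure lids, mature filters and ideally three tanks per temperature. Keep the baths for testing, so find a chiller or cold room for 14°C. Shift temperatures by 1 to 2°C a day.

- For oxygen, fast animals for 48 hours and use a darkened, gently mixed chamber about 20 to 50 times their volume. Let them settle overnight with flushing, then record several sealed periods, staying above 80% saturation and running empty blanks. With one probe, settle three or four animals in separate chambers and read them in turn.
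- For haemolymph, wait two days, then draw 50 to 100 µL from the membrane at the base of a walking leg with a fine needle, taking less from small animals. It clots quickly, so work on ice. Choose the assay first, because anticoagulant interferes with ion and osmolality measurements. If you want heat-induced lactate, sample straight after the heat test instead.
- For righting, allow three days' recovery, then warm from the acclimation temperature at 0.3°C a minute with aeration. Flip them at fixed intervals, record the temperature when they fail to right within 30 seconds, and return them to their holding temperature. Your behavioural training will help with consistent scoring.

Log moults and postpone testing for about two weeks afterwards, since moulting affects all three measures. Rehearse everything on a few spare animals during acclimation, especially checking that the baths can maintain the ramp into the upper 30s.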